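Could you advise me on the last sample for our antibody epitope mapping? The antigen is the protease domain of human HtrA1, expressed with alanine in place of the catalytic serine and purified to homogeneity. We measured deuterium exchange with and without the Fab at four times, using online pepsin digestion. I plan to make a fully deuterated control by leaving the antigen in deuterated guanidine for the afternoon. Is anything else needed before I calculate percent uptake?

Go ahead with the ordinary single control. Active proteases can cleave themselves while unfolding in guanidine, which calls for controls with and without inhibitor. Your construct lacks its catalytic serine, so that precaution is unnecessary.

Hold the antigen in 6 M deuterated guanidine with reductant for about three hours at 25 °C, at the same deuterium fraction as your labeling reactions. Quench and digest as usual. For each peptide, divide the sample's mass gain by the control's mass gain, both measured from the undeuterated centroid, and multiply by 100.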